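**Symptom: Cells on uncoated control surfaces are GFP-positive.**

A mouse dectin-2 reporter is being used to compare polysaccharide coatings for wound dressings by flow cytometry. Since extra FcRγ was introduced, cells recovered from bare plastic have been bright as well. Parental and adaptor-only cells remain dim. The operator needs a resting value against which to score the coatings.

Cells bring their own glycans into every well, and extra FcRγ can turn weak dectin-2 binding into visible signal. These controls are probably being stimulated.

Culture them for about 48 hours with 25 mM mannose, 25 mM galactose or neither, allowing old GFP to clear. Read after a 16-hour mock stimulation. If only mannose lowers fluorescence, and it spares an unrelated pathway, report likely self-recognition. Evidence across lines is limited, so test yours.

Also compare dose overlap with and without extra FcRγ, because brighter, more sensitive cells can convey less information.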